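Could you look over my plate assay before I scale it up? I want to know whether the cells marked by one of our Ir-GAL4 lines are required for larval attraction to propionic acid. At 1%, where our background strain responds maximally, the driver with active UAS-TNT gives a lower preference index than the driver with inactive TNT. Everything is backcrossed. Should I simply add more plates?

The active TNT strain can itself blunt attraction, despite backcrossing and a saturating dose, so more plates might only sharpen an artifact. This rests on limited evidence, so test your stocks. Breed driverless larvae from each TNT line and try them, with your present control, at several concentrations including 5%. Settle on the lowest where all three respond robustly and alike, keeping 1% if it passes. Then assay all four genotypes together. Call the cells required at that concentration only if silenced larvae score significantly below both your present control and driverless active TNT.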